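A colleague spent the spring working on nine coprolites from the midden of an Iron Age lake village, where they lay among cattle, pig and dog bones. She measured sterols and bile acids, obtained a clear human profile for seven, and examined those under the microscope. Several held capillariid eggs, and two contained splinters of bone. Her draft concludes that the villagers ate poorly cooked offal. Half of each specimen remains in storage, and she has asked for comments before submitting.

Sequence host DNA from all seven before calling them human. Dogs lived in this village, and a coprolite with convincingly human lipids can be dominated by dog DNA. The draft may therefore describe what dogs scavenged. Begin with the pieces containing bone or capillariid eggs, but include the unremarkable ones.

Extract about 0.25 g from each interior and shotgun sequence roughly 2–4 million reads. Keep deduplicated reads of at least 24 bases, and assign them by lowest common ancestor against a broad database covering dog, human and livestock. Report dog reads (D), human reads (H) and D/(D+H). There is no validated cutoff, so compare with blanks, midden sediment and securely attributed coprolites. Look for short fragments and terminal C-to-T damage, and consider eaten dog meat or later contamination.

Keep specimens whose authenticated DNA agrees with their lipids. Where dog DNA dominates, report the conflict, write "possibly canine" and remove them from the human tally. Those without usable DNA remain unconfirmed. The egg identifications stand, although capillariid eggs can simply pass through with food.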